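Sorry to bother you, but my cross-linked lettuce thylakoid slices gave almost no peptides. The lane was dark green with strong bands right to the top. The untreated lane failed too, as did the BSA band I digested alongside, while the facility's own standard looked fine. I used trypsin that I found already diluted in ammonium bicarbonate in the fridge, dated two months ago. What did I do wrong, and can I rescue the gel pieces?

The old trypsin is almost certainly the cause, and there is a good chance you can rescue the pieces. Trypsin is active in ammonium bicarbonate and digests itself, even in the fridge. Your failed BSA and untreated lane show that cross-linking is not to blame, and the facility's standard clears the instrument. Undigested protein should still be trapped in the gel, so keep the pieces cold and save any extracts.

Wash the pieces in 50% acetonitrile with 50 mM ammonium bicarbonate, shrink them in pure acetonitrile and dry briefly. There is no need to repeat reduction and alkylation if already done. Swell them on ice for 45 minutes in fresh sequencing-grade trypsin at about 12.5 ng/µl in 50 mM ammonium bicarbonate, add buffer to cover, and incubate overnight at 37 °C. Collect the liquid, extract twice with 50% acetonitrile containing 1% formic acid, pool everything, dry it and redissolve in 0.1% formic acid.

Try this first on the old BSA pieces, a new BSA band and one unimportant thylakoid slice. If they work, do the rest. If only the new band works, the old pieces may still be acidic from extraction, so wash them again in bicarbonate and check that the liquid is near pH 8. If both BSA samples fail, check the buffer pH and then your cleanup, since peptides wash straight through C18 when acetonitrile remains in the sample. Should the thylakoid pieces alone stay poor, rerun the gel from any remaining sample. Expect somewhat fewer peptides from the cross-linked lane anyway, because modified lysines resist cleavage.

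For next time, dissolve trypsin in the supplier's acidic buffer or 50 mM acetic acid, freeze single-use aliquots at −80 °C, and dilute into bicarbonate just before use. Keep including that BSA band, as it is what made this easy to diagnose.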